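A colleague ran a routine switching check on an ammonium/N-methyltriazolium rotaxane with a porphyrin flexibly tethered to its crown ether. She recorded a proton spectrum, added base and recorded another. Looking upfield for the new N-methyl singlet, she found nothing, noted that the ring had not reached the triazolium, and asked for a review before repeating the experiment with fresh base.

She should first look about 0.6 ppm downfield. Her upfield expectation comes from shuttles without a porphyrin. Here the protonated dication is probably folded, with the porphyrin already shielding the vacant triazolium, so successful shuttling takes shielding away. Her existing spectra can settle the matter. If the triazolium C–H moved about +1.5 ppm, its neighboring CH₂ +0.7 ppm, and the methylenes flanking the ammonium −1.2 ppm, the ring arrived. Folding is inferred mostly from modeling, but switching a porphyrin-free analogue would show whether the pendant is responsible.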